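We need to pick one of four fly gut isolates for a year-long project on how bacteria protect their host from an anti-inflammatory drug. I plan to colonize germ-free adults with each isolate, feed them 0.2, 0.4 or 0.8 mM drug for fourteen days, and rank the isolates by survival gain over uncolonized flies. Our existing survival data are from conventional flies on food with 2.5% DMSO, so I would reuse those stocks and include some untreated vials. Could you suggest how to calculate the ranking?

Make new stocks first, because the ranking depends on your uncolonized baseline. Germ-free adults can be killed by 2.5% DMSO alone, however well your conventional flies handled it. An isolate might then win by helping flies withstand the solvent, and you would spend a year on the wrong effect. Untreated vials cannot tell you what the drug would have done without that stress.

Build the experiment around 0.25% DMSO. Each stock is the food concentration divided by 0.0025, so prepare 80, 160 and 320 mM and add 2.5 mL per liter. See that the 320 mM stock is fully in solution before sterile filtration. If it is not, give up that dose, mix the drug straight into the food or validate a different carrier. Do not increase DMSO without trying the higher level in germ-free flies.

Next, keep germ-free flies on vehicle food and solvent-free food for the whole fourteen days, using your real diet. The evidence for 0.25% is limited to one strain, and the mechanism is unknown. Keep separate records for each sex here and later, because either may succumb at roughly half the drug concentration that kills the other.

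For the main run, use six conditions: germ-free, the four isolates and conventional. Repeating the conventional flies at the new level gives you the comparability you wanted. Each condition gets solvent-free food, vehicle food and all three doses. Do not share controls between isolates, since flies carrying a single species can do worse than germ-free flies even on 0.25% DMSO.

Check that the two control curves track each other in all six conditions. If they separate, reduce the solvent for everyone and run it again.

Finally, at each dose, calculate the days of life lost as mean days alive through day fourteen on vehicle minus the same mean on drug. An isolate's protection is the germ-free loss minus the loss with that isolate. Rank on this value, with uncertainty estimated from replicate vials.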